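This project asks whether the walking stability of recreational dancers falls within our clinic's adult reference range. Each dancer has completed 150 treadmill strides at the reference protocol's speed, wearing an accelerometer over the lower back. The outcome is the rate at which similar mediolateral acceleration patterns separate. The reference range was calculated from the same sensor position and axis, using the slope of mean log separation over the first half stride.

We will fit the conventional window of 0–0.5 stride and compare the slopes directly with the reference range.

A fixed window causes trouble when it is assumed to capture the same phase of curves that rise for different durations, as with force-plate vertical force and centre of pressure. Here there is one trunk signal, and the reference quantity is defined by its half-stride window. Choosing endpoints from curve height would produce a different quantity, to which the range would not apply.

Processing will follow the reference protocol for stride count, filtering, resampling, delay and embedding dimension, because each can shift the exponent. Every embedded point will be paired with its closest neighbour from a different cycle. We will average the natural logarithms of the pair distances at each lag and regress that average on time in strides.

Plots will be screened for sensor faults and missed gait events. We will report each dancer's position relative to the range, together with the group mean and its confidence interval.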